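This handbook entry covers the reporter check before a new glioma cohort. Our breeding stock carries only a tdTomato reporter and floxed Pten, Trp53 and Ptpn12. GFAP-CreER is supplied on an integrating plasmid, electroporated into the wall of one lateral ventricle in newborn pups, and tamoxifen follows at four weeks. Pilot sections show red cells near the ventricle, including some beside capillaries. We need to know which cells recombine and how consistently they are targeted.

A hasty count from the brightest section would overstate recombination, because electroporation is patchy and varies between pups. Even sampling matters most here.

A different concern arises when mice inherit GFAP-CreER. The driver can then recombine in rare skin endothelial cells, enough to cause angiosarcoma with these three deletions, so mapping needs CD31 and a search of vessels outside the brain. Our driver is delivered only to cells lining the ventricle. Skin endothelium never receives it, and the usual neural panel is appropriate.

1. Electroporate pilot animals and give tamoxifen on the cohort's schedule, because dose and age affect which cells recombine.
2. Keep some electroporated littermates on vehicle and house them separately. They reveal recombination that occurs without tamoxifen.
3. Collect brains one to two weeks after the last dose. This lets the reporter accumulate while limiting the expansion of mutant clones.
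4. Cut evenly spaced sections from the olfactory bulb through the whole targeted region. Progenitors send their descendants well beyond the delivery site.
5. Co-stain for GFAP and SOX2, with DCX, OLIG2 and NeuN on adjacent sections. Together with position and shape, these identify the expected astrocytes, progenitors and their offspring.
6. Score cell bodies in confocal stacks, since overlapping processes can mimic double labeling. Red processes that run from an astrocyte to a capillary are ordinary endfeet.
7. Report the number, location and identity of labeled cells for each mouse, because pooling hides failed electroporations.

Start the cohort once labeling is reproducible in the intended cells and the vehicle controls show little background.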